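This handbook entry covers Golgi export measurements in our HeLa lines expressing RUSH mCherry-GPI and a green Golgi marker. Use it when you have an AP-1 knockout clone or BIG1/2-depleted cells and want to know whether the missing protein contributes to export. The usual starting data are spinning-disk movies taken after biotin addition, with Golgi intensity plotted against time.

1. Always run control and perturbed cells both with and without nocodazole (10 µM, from four hours before biotin onward). Microtubule-dependent tubules can empty the Golgi despite failed sorting, shrinking or hiding the defect.
2. Confirm that treated controls form scattered stacks and still export, since otherwise the comparison is uninterpretable.
3. Image for two hours, mask all stacks, and measure arrival separately, because delayed arrival mimics delayed exit.
4. Fit F(t) = A·exp(−t/τ) + C from the peak. Report the fraction retained for flat traces, which have no meaningful τ.
5. Compare τ(perturbed)/τ(control) between conditions in independent repeats. An increase with nocodazole suggests that a bypass concealed the defect.
6. Co-release VSVG with microtubules intact and count shared tubules, because speed says nothing about sorting. Score many cells, as the evidence for mixing is sparse.
7. Image Rab11 at high resolution, because the mask can include attached recycling endosomes.
8. Claim only a role in microtubule-independent export, since nocodazole is nonphysiological. Without the nocodazole dishes, matching curves show only that bulk exit speed is preserved.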